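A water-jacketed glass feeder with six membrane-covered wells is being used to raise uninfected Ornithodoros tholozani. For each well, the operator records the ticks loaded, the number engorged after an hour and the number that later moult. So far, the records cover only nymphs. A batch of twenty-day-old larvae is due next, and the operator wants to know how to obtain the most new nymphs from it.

Bypass the wells and immerse the larvae in blood overnight. The reason follows from how the counts arise.

A larva of this species must feed before it moults. If N larvae are exposed, a fraction f engorge, and a fraction m of those moult, then the yield is N × f × m.

On any membrane device, f is itself the product of a, the chance of attaching and reaching blood, and g, the chance of then filling. Thus the yield becomes N × a × g × m. Larvae seem too small to attach readily, so a is low, and even perfect moulting cannot rescue the product. Immersion removes the need to attach, at a modest cost: allow for up to roughly a tenth dying.

In practice, combine five larvae aged 14–32 days with 100 µL of heparinized bovine blood in a conical tube. After a night at 35°C, wash them three times with phosphate-buffered saline, dry them and keep each fed larva separately.

This argument does not fix the best duration or the size of the gain. Estimate f and m from a few timed tubes before committing the batch.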